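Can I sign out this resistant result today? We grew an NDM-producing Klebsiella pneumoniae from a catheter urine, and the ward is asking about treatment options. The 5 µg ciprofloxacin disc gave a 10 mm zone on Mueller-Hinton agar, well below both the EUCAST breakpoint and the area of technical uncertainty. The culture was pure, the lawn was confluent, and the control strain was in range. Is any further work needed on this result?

Yes, you can sign it out as resistant without further testing. Small zones from NDM producers need confirmation when the drug is cefiderocol, whose uptake depends on iron availability and whose discs can falsely suggest resistance even below the uncertain range. Your disc contained ciprofloxacin, which does not rely on iron transport to enter the cell. With a pure culture, acceptable controls and a zone so far below the breakpoint, the ordinary reading applies. Iron-depleted microdilution would add nothing here, so let the ward know now.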